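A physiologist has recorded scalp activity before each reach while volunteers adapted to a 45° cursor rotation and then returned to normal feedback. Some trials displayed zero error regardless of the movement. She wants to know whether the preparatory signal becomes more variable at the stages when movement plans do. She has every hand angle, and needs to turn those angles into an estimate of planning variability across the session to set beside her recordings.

Start with how a reach arises. Slow and fast memories, x = [x_s, x_f]ᵀ, sum to a plan, and execution adds noise v of variance σ². Thus y = cᵀx + v, with c = [1, 1]ᵀ.

A learner who needs compensation u and anticipates a fraction q of v, between zero and one, learns from u − cᵀx − (1−q)v. Applying diagonal retention A, sensitivities b and planning noise w gives

x_next = Fx + bu + gv + w,

with F = A − bcᵀ and g = (q−1)b. Displaying zero error leaves only the anticipated part, so F = A, g = qb and u = 0.

Now suppose the fast memory fluctuates partly in proportion to its size. Independent variances add, giving

Cov(w) = Q = diag(s², s² + κ²x_f²).

This is the decisive step. Constant Q would erase the very time course she wants, inflating σ² and shrinking planning variance. Because w averages zero, mean curves cannot expose the mistake.

Given predicted state mean m and covariance P, y has mean cᵀm and variance S = cᵀPc + σ². Its covariance with the next state is FPc + gσ². Gaussian conditioning yields

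```
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Replace x_f² by its expectation, m_f² + P_ff, and set K = 0 for missing reaches. For each person, minimize Σ[log S + (y − cᵀm)²/S] over observed trials.

For residuals about the noise-free trajectory, with state covariance V, lag-one autocovariance is cᵀFVc + cᵀgσ². Persistent planning noise enlarges the first term. Under feedback, execution noise makes the second more negative. These opposite effects discriminate more clearly than AIC.

Therefore also fit κ = 0 models with execution variance σ² or σ² + λ²(previous error)². Alongside AIC, compare group-averaged residual variance and autocovariance in 21-trial windows against identically processed simulations.

If scaling holds, compare s² + κ²(m_f² + P_ff) with her recordings, reporting its trial average, σ², s², κ and q. Evidence remains limited, so simulate and refit each candidate to check recovery. This variance may also include deliberate re-aiming.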